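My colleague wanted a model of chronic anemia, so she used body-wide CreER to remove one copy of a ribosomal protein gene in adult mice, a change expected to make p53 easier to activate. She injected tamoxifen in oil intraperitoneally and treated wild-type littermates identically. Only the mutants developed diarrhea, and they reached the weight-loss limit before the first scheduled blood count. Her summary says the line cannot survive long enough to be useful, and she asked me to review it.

The summary goes beyond the data, because every mutant was induced through the abdomen. With p53 on a hair trigger, oily tamoxifen delivered there may cause serious intestinal injury that the genotype alone would never produce. Treating littermates identically feels rigorous, but they lack the sensitivity and would look fine under either explanation.

The missing group is mutants given the same amounts subcutaneously, which can preserve both gut health and recombination. Once the animal protocol covers it, she should inject a few mutants and Cre-positive wild types over the back, changing sites and watching for leakage. Animals heavier than 20 g receive 3, 2, 2 and 2 mg on consecutive days. She should record daily weights and examine the intestine five and ten days in. She must also show by PCR that deletion matches the first cohort, or better health could simply reflect underdosing.

I am extrapolating from sparse evidence on an MDM2 ligase mutant, and ribosomal stress might damage the gut unaided. A small pilot will tell her before she closes the colony.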